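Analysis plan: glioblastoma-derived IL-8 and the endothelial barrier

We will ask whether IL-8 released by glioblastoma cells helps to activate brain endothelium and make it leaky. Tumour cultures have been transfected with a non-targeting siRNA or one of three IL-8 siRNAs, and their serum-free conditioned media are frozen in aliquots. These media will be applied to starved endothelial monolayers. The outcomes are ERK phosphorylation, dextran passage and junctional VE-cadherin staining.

The primary comparison will use control and knockdown media at the same submaximal dilution. Tumour medium can be so potent that even a good knockdown changes nothing at full strength, probably because leftover IL-8 and other factors, such as Gro-α and VEGF, still saturate the response.

1. We will confirm by ELISA that each siRNA depletes IL-8 from the medium.
2. We will test control medium undiluted and at 1:5, 1:20, 1:50 and 1:100, going further if the response has not fallen. Knockdown medium will be included where stocks allow.
3. For each outcome, we will select a dilution that puts the control response just below its plateau and well above baseline, and fix it before running independent replicates. Our starting candidate is 1:20, although potency depends on cell density, medium volume and conditioning time. Medium that is already submaximal will be used undiluted.
4. All media will be diluted identically in serum-free medium. At 1:20, each well of a 12-well plate needs 50 µL of conditioned medium and 950 µL of diluent. This warmed mixture will completely replace the starvation medium, with volumes scaled for inserts.
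5. We will lyse for phospho-ERK at 5 minutes and read passage of 40 kDa FITC-dextran (1 mg/mL) after about 1 hour of treatment. Cells for VE-cadherin staining will be fixed at 5–15 minutes, since junctions can largely recover by 30.
6. To test rescue, we will restore recombinant IL-8 to its concentration in diluted control medium. We will also compare knockdown with a neutralising antibody and with CXCR2 inhibition (200 nM SB225002, applied 45 minutes beforehand). A stronger effect of receptor blockade would suggest residual IL-8 or another CXCR2 ligand.

We expect only partial loss of phospho-ERK, which has many activators. We will report the dilution and any undiluted results. A reduction will show a contribution at that dose, without establishing necessity at full strength or in a tumour.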